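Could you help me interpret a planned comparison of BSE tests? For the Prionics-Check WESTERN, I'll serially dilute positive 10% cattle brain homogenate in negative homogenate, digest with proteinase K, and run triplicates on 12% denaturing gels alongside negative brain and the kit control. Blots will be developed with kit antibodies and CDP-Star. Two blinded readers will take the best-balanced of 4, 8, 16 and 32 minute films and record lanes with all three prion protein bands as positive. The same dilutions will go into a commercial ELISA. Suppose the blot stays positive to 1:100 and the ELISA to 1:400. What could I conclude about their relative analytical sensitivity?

Let's follow the sample through. Negative homogenate adds normal prion protein and competing substrate for proteinase K, but it keeps both constant across dilutions, and our negative lane will reveal incomplete digestion. Proteinase K itself runs near 30 kDa and can give a faint band close to the top prion band, so we need that lane for comparison too. Detergent, heat and membrane transfer cost some material, but those losses belong to the test. CDP-Star and longer exposures build background along with signal, so the best-balanced film may omit a faint band visible at 32 minutes. That could cost us a dilution step.

The gel does something more consequential: it divides our signal into three unequal parts. In classical BSE, roughly 60 to 70% is diglycosylated and only about 10 to 15% is unglycosylated. By requiring all three bands, we let the weakest set the endpoint, whereas the ELISA pools the glycoforms into one reading.

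Is that enough to matter? We need to explain a fourfold gap, and the strongest band is roughly four to seven times the weakest. If the bottom band is just visible at 1:100, the top band could well remain visible around 1:400. A lone band is less convincing diagnostically, especially near proteinase K, but our rule would record that detectable signal as negative.

So we could conclude that the ELISA calls this homogenate positive at about fourfold greater dilution than the blot scored by the three-band rule, within the resolution of our dilution steps. We could not conclude that it detects fourfold less prion protein, because scoring alone could explain the whole gap. Let's score the same films twice, once for all three bands and once for a correctly positioned diglycosylated band absent from negative brain, using a fixed long exposure with acceptable background. We should report both endpoints, and expect the second to narrow or close the gap.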